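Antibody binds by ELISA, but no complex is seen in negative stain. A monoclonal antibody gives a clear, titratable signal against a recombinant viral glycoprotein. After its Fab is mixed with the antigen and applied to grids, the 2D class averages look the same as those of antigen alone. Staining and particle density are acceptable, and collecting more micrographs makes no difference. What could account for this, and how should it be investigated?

Most likely, the antibody recognizes a form of the antigen that is rare on the grid. Adsorption to plastic can partly unfold a glycoprotein and expose buried epitopes, and an ELISA can also detect a minority of misfolded or dissociated molecules that never reach the class averages.

The next possibility is weak monovalent binding. IgG benefits from avidity, whereas a Fab may fall off when diluted to tens of nanomolar for staining. Digestion may also have damaged the Fab. Finally, a Fab bound to a flexible loop can be averaged away, or hidden by preferred orientation.

The quickest way to separate these is biolayer interferometry, comparing Fab and IgG on native, tag-captured antigen alongside a known conformational antibody. If neither binds, the epitope is probably hidden, so image the isolated subunit or a more open construct. If only IgG binds, check the Fab by gel and ELISA, and remake it if defective.

For a fast off-rate, incubate at micromolar concentrations with a tenfold Fab excess and dilute seconds before staining, or crosslink first with about 0.1% glutaraldehyde for five minutes and quench with Tris. If binding is stable, confirm coelution by size exclusion, inspect raw particles and reclassify with a larger box and mask.

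If imaging still fails, competition assays, peptide mapping or hydrogen-deuterium exchange can locate the epitope.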